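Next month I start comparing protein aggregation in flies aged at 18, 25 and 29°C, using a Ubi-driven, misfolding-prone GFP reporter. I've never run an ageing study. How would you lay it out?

I'd rear everything at 25°C at controlled density, collect adults over 24 hours, let them mate for two days, then split them between temperatures. Keep sexes separate, 20 per vial, on a 12:12 light cycle at about 60% humidity, flipping every two days without CO2.

Sample at shared ages and matched fractions of lifespan. After a baseline at the split, try days 10, 20 and 30 at 29°C, adding day 45 at 25°C and days 45, 60 and 90 at 18°C. Run three independent cohorts, each with 100 flies per sex and temperature for survival, plus separate sampling vials stocked at twice your expected need.

The main trap is that temperature can change reporter supply, and more reporter means more aggregation. Ubiquitin promoters are stress responsive, but don't assume the coolest flies will have the least: Ubi-p63E transgenes can give more protein at 18°C than at 25°C. That may not hold for your reporter, so pilot this now with qPCR and a western against a twofold dilution series after three days at each temperature, and include ordinary GFP under the same promoter, ideally at the same site. If levels differ much, compare age trends within each temperature and confirm with endogenous Ref(2)P staining.

At each timepoint, image flight muscle from ten flies at fixed settings, scoring puncta blind and averaging per fly. Also blot Triton-soluble and insoluble fractions from 10 to 20 thoraces with anti-GFP, since misfolded GFP may not fluoresce. Freeze these as you go so that ages can share a gel.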